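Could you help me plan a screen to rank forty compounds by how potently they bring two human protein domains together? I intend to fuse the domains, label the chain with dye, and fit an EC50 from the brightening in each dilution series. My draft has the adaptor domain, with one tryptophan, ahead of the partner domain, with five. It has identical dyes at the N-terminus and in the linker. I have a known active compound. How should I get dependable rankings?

Revise the sensor first, because a weak response will make every EC50 uncertain.

Put the five-tryptophan partner domain directly after a single N-terminal dye, since tryptophans quench only on contact. Remove the linker dye. It may add quenching that your compounds cannot release, reducing the brightening you need to fit.

Evidence for this layout comes from one domain pair, so use your known compound to confirm a saturable response and, if possible, compare both orders. Then run replicate dilution series with solvent controls, fit four-parameter logistic curves, and rank the compounds that reach a plateau.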